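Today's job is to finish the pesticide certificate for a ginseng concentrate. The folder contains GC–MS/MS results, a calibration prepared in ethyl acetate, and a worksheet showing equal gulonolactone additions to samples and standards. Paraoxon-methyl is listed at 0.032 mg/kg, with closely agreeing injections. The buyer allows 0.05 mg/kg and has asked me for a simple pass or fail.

This number comes from comparing a peak in ginseng matrix with peaks in solvent, assuming equal response. Yet paraoxon-methyl, like fenchlorphos oxon, can lose about half its response in herbal matrix with gulonolactone, which may itself contribute despite helping other pesticides. My 0.032 could therefore be about 0.064, so I am holding the lot. That doubling is too thinly supported for a certificate. I will compare spiked final extract with solvent standards, with and without protectant, then requantify using matrix-matched calibration, confirming 70–120% recovery of an independent spike at 0.05 mg/kg.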